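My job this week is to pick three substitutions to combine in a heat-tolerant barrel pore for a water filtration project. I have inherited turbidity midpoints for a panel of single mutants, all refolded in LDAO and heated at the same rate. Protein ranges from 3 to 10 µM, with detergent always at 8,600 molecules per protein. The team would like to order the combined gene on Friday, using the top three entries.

First I need to know whether those entries earned their places. At that ratio, LDAO runs from 0.6% to 2%. Raising detergent and protein together can increase the midpoint, apparently because detergent protection more than offsets the additional protein. Having micelles in great excess doesn't mean that protection has leveled off. I could end up combining whichever mutations were measured in the richest samples.

Here is what I'll do.

1. I'll list both absolute concentrations for every entry and plot midpoint against LDAO. A slope would be a warning, though it couldn't separate mutation from concentration.
2. Using the parent, I'll prepare 5, 10, 15 and 25 µM protein at 1% LDAO. I'll also prepare 2.5, 5, 10 and 20 µM at 0.5%, 1%, 2% and 4%, respectively. Both series are essential. The first might slope downward and tempt me to award concentrated samples a bonus, when the second would show they already had one.
3. Before heating, I'll check circular dichroism and oligomers, especially at low ratios and low detergent.
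4. I'll scan at 0.5, 1, 2 and 5°C/min, reading 340 nm against detergent-matched blanks.
5. I'll fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)] for midpoint Tm and width w, leaving missing transitions unassigned.
6. From plots against concentration and rate, I'll choose dilute, well-folded conditions with finished transitions and linear trends. Then I'll remeasure the mutants with all settings identical, probably 5 µM, 1% and 1°C/min. This ranking decides the order.
7. I'll confirm the leaders with fresh refoldings and melts at 215 nm, keeping those midpoints separate because scattering midpoints often lie several degrees lower.

The evidence for the upward trend is slim, so I can't borrow a correction factor. These irreversible scans also won't establish equilibrium stability or performance in a filtration membrane. The gene order should wait for the new ranking, and the combined mutant will need its own test.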